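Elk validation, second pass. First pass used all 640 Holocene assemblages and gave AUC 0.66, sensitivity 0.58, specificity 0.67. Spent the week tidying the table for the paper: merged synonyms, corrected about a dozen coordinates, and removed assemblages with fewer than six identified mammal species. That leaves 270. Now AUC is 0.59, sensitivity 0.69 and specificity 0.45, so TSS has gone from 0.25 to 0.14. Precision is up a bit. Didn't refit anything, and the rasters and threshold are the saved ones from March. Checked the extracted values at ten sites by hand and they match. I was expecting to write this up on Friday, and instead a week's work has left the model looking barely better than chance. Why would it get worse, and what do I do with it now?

Most likely the richness filter removed my easy absences. The model is unchanged, but the test is harder. Sensitivity rose while specificity fell, so the surviving sites are more often predicted suitable whether or not they contain elk. That fits losing species-poor assemblages from unsuitable regions. Precision rose because elk occurs in a larger share of what remains.

The quickest check is to score the cleaned table without the filter. If AUC returns to about 0.66, I'll map the 370 dropped assemblages and compare their suitability, age and elk prevalence with the rest. If not, I'll compare old and new elk labels by assemblage ID, since the synonym merge could have confused Alces with wapiti. A dozen coordinates are unlikely to matter, and the hand checks argue against misaligned rows.

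Then I'll score cutoffs of one, three, six and ten species, with 95% intervals from 2,000 bootstrap samples of sites, since some of the drop may be noise. AUC and TSS may keep falling, which alone doesn't mean the model has failed. If I compare models, I'll check that their ranking holds at each cutoff. If the filter removes whole regions, identified specimen count is a better measure of sampling effort, where available, though filtering on it could lose easy absences too.

Friday is still on. I'll report the full cleaned table, with the cutoffs as a robustness check, giving sample sizes and prevalence for each. Even rich sites give uncertain absences, so I'll emphasise sensitivity and the Sørensen index, checking that the latter beats predicting elk everywhere. If the checks hold, the finding is modest discrimination overall and weaker discrimination among richer assemblages, which are concentrated in areas predicted suitable.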